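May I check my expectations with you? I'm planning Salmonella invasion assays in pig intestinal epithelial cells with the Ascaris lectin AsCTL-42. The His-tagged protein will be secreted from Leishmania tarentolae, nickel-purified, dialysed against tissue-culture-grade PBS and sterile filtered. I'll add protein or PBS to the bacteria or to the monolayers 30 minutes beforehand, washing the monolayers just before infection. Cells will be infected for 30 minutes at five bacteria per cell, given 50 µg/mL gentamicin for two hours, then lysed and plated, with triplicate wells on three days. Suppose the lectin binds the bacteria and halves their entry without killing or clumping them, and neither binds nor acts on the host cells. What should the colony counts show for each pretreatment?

Your two pretreatments differ in whether the lectin is present when the bacteria meet the cells. Added to the bacteria, it binds and travels with them into the well. Added to the monolayer, it has nothing to bind under your assumptions, so it leaves with the wash.

I did consider endotoxin, since it could stimulate the epithelium and produce an effect you might credit to the lectin. However, Leishmania tarentolae is a eukaryote and makes no lipopolysaccharide, so the usual source in recombinant protein is absent. Any contamination would have to come from media, buffers or the column. Dialysis and filtration would not reliably remove it, but it would need to alter invasion substantially after a short exposure, in cells that then meet Salmonella's own lipopolysaccharide in every well. That is unlikely with clean reagents.

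The other possibility is that lectin left on the monolayer coats the incoming bacteria. To reproduce the effect, enough would have to survive washing to approach an active concentration. If each rinse leaves roughly 5% of the liquid, two rinses leave about 0.25% of the lectin, before further dilution by the inoculum. With no binding to the cells to retain it, that should be negligible.

You should therefore see about half as many colonies from lectin-pretreated bacteria as from PBS-pretreated bacteria, while lectin-pretreated, washed monolayers should give about the same counts as their PBS controls. Gentamicin removes the extracellular bacteria, and two hours allows little intracellular growth, so the twofold difference in entry should carry through to the plates. As a rough illustration, 100,000 cells receiving 500,000 bacteria with 1% recovery would give 5,000 colony-forming units per well in both controls and after monolayer pretreatment, against 2,500 after bacterial pretreatment. That pattern would support the lectin acting on the bacteria to reduce invasion.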